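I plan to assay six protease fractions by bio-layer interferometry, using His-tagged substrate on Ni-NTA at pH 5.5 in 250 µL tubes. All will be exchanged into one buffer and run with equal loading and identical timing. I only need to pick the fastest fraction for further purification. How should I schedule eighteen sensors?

Best answer: With a reversibly attached layer, vessel size can affect the slope, because released material either disperses or accumulates and returns. At your pH, tagged substrate leaches in tubes, whereas net loss essentially stops in 4 µL drops, probably through rebinding. Your tube slopes will therefore overstate cleavage.

To spoil your choice, however, leaching would have to differ between fractions. With the same buffer, loading and timing, it adds essentially the same amount to each initial slope, leaving their order intact. You aren't asking for absolute rates or fold differences.

Stay with tubes. Run three rounds of all six fractions, shuffling the order each round and using a freshly loaded sensor every time. Fit the same early window, average each triplicate and take the steepest. If the leaders overlap within their scatter, either is a reasonable pick.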